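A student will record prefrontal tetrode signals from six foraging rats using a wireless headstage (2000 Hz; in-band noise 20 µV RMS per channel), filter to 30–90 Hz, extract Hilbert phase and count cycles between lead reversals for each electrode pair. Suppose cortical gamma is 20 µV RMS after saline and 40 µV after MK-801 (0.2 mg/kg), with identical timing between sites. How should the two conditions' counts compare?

Unchanged timing suggests equal counts, but the precision of Hilbert phase depends on the signal-to-noise ratio. That ratio is 1 in amplitude after saline and 2 after MK-801, giving errors in the pairwise phase difference of roughly 60° and 30°. These are large beside the small lags expected between nearby sites, so noise will often reverse the apparent lead, especially after saline. Only a pair with no real lag at any time would flip at similar rates in both conditions. Adding noise to the drug recordings to match the ratios would expose the artefact. Wherever real leads exist, expect more cycles between reversals after MK-801, despite unchanged neural timing.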